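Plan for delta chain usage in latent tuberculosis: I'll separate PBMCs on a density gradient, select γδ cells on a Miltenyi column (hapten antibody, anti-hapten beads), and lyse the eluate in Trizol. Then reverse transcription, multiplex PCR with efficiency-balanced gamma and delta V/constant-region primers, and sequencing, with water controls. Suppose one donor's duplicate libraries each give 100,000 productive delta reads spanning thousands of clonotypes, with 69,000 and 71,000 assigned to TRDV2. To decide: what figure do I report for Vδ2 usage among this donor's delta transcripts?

The duplicates give 69% and 71%, so the obvious figure is 70%. Since γδ cells are rare, could other cells carried through the column distort it? They would have to contribute productive, rearranged delta transcripts. B cells, monocytes and NK cells essentially don't, and αβ T cells delete the delta locus when they rearrange alpha. Even substantial carryover would therefore add RNA without entering this ratio. It could reduce the useful template, but thousands of clonotypes and closely agreeing duplicates indicate that there was plenty, and the balanced primers limit V-gene bias.

I'll report Vδ2 usage as about 70% of this donor's productive delta transcripts (technical duplicates, 69% and 71%).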